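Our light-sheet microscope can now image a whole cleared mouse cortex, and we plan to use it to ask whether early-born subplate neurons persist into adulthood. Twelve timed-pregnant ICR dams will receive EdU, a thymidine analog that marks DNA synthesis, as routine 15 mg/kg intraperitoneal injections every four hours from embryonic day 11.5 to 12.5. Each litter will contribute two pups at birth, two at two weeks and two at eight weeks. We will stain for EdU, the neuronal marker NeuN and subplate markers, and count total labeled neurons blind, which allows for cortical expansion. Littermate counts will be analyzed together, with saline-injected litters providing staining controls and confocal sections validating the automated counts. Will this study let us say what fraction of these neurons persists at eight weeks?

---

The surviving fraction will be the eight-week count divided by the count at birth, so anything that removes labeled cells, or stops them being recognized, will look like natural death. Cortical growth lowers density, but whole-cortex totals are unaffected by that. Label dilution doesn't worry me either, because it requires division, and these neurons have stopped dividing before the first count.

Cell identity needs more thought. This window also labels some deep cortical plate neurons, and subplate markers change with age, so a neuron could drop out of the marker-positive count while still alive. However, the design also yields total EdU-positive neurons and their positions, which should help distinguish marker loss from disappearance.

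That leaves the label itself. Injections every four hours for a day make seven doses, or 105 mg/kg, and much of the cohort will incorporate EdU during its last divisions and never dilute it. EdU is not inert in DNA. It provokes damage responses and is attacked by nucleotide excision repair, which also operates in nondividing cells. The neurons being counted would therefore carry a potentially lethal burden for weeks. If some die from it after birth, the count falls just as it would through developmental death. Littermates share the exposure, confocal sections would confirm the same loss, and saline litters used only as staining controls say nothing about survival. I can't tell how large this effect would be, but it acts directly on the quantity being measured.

That cumulative dose also reaches every other dividing tissue in the embryo, and the mother is handled around the clock. Will there be pups to count? The plan needs six from each litter, four of them successfully nursed.

I could not infer the answer from the dose, since a similar schedule one day earlier is partly tolerated. Limited experimental evidence indicates that four-hourly injections from E11.5 to E12.5 lose almost all ICR pups to stillbirth or abandonment. Whether EdU or handling stress is responsible remains unresolved, so merely shrinking each dose is an untested fix. Fewer, more widely spaced injections allow viable litters and still label far more neurons than one pulse.

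As planned, the study will probably have almost no eight-week animals. Switch to four injections of 15 mg/kg, six hours apart, and follow two or three pilot litters through nursing before committing twelve dams. Also compare subplate-marker counts in EdU and saline animals to look for label-induced death. I am fairly confident the change is necessary, but survival on the gentler schedule is poorly quantified.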